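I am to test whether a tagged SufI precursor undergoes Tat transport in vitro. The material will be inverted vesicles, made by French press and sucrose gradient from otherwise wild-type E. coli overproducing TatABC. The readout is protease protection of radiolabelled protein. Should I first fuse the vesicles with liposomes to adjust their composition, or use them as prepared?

This takes a machine out of the cell, which makes me ask what gets left behind. Activity falls when a supporting neighbour is separated from the parts under test. For Tat, detergent reconstitution leaves too little of the glycolipid MPIase, and good substrates look dead until it is fused back with diacylglycerol, each at about 5% of phospholipid.

But that loss requires the membrane to be dissolved and rebuilt. Mine will only be broken mechanically and resealed, with MPIase still beside TatABC. The strain also keeps its normal control of MPIase synthesis. Such vesicles transport without supplements, so fusion has nothing to restore.

I will use them as prepared, energise them, and incubate with precursor at 37°C. Then I will digest with 0.5 mg/mL proteinase K and divide all protected substrate by input, with a twin-lysine signal mutant as the usual negative control.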